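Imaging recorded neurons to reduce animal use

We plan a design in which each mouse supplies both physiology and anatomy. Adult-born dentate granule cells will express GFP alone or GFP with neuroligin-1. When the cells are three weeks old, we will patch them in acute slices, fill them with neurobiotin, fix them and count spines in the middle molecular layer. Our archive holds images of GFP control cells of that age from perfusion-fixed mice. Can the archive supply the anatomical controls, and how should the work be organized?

1. Collect new filled controls. At this age, granule cells that are patched, filled and fixed in slices show a little over half the spine density of perfusion-fixed cells. Measured against the archive, a real neuroligin-1 increase could vanish or look like a loss.

2. Plan for a smaller difference. Neuroligin-1 raises density by a similar ratio in both preparations, but the gain in spines per micrometer is roughly halved in filled cells. As a working estimate for choosing sample sizes, multiply both the archive mean and the gain expected in perfused tissue by 0.56.

3. Prepare both groups by one recipe. Cut 300 µm slices in ice-cold solution containing 110 mM choline chloride. Fill with 0.5% neurobiotin for more than 5 minutes at −70 mV, then fix for 30 minutes in phosphate-buffered saline with paraformaldehyde and sucrose. The planning factor applies to this recipe, and a different protocol needs its own measurement.

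4. Keep marker, brightness, time since slicing, filling duration and fixation comparable, so that handling does not track treatment. Even a very bright cell can give a low count.

5. Measure the gap before borrowing any archived density. Using control and treated cells matched for age and layer, count one anti-GFP stain at equal depth in perfused tissue, unpatched slice cells and filled cells. Count the neurobiotin channel too. Spines might retract, or thin ones might escape detection, and these counts show whether the deficit accompanies slicing, patching or the label. Replace 0.56 with your own filled-to-perfused ratio.

6. Report the treated-to-control ratio beside densities labeled by preparation, and never pool the two kinds of count. A pooled mean would depend on how many cells came from each source.

For this project, image the recorded cells from both groups and reserve the archive for planning.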